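When does "same as the control" mean "no effect"? In RNA interference screens, the non-targeting RNA can itself dim a reporter, possibly through a chance match to a host gene. A hit that dims it equally is then recorded as leaving expression alone.

In comet assays, which detect broken DNA, even control cells receive repair inhibitors. The customary dose raises damage in differentiated airway tissue, whose susceptibility is unexplained, and so crowds out a test chemical's signal. Both baselines have already shifted in the direction of interest.

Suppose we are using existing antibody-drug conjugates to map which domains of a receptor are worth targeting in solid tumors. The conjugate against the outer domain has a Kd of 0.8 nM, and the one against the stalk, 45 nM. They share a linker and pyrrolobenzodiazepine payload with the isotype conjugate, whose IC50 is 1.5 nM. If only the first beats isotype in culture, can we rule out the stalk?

This verdict would also rest on a tie with an active reference, which can mask real activity. The isotype depresses viability as the control RNA depresses expression, and, like the inhibitors, leaves little range. At its IC50, stalk occupancy is around 3%, so background killing probably comes first. We could blame the domain for a limitation of the assay, and lose the better conjugate, since on limited evidence moderate binders can outperform tight ones in vivo. Replacing the control wouldn't reveal that.

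1. Keep both conjugates if they internalize and bind specifically, titrating well above Kd.
2. Compare them with isotype in xenografts at matched loading and equimolar doses, reducing about threefold until they separate.
3. Track circulating antibody for three weeks or more, and regrowth for six to seven.
4. Judge on lasting low-dose control, reporting that affinity and epitope vary together.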